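A measured total includes only those versions of a substance that the detector can register. When mass spectrometry is used to follow a peptide's survival, for instance, oxidation moves some intact molecules away from the monitored mass. They remain in the tube, but disappear from the result until their new masses are monitored too.

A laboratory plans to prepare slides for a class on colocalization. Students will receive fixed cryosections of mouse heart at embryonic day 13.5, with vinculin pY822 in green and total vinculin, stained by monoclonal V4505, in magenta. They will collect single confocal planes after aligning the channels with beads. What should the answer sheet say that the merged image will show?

Predicting that every green spot will also be magenta assumes that a reagent aimed at one site registers the modified protein too. Modification can remove that recognition while leaving the molecule in place. V4505 is the equivalent of the fixed mass setting, and phosphorylated vinculin of the oxidized peptide. Students promised overlap would mistake real signal for failed staining.

The analogy cannot supply the pattern, but for this tissue it is known. Expect magenta adhesions, green cytoplasmic puncta and little overlap, because V4505 misses the pY822 pool, possibly through a change in conformation. Unlike peptide peaks, signals from two antibodies cannot simply be added to repair the total. Have students show each channel separately and locate the puncta against alpha-actinin and N-cadherin. To test authenticity, supply non-phosphorylatable Y822F tissue or, less decisively, a phosphatase-treated section, where the puncta should disappear.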